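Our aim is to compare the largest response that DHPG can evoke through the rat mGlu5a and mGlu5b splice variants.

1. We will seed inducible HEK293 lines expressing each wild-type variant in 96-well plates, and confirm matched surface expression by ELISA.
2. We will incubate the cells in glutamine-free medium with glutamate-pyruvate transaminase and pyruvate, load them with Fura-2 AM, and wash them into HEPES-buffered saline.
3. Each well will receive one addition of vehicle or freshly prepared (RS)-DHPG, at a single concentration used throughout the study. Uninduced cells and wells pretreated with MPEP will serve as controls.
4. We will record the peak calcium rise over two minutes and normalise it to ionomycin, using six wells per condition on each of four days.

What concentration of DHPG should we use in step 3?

Because the aim is to compare the largest responses, the single concentration has to sit on the plateau for both variants. Anything lower would let a difference in potency pass for a difference in maximum. I expect half-maximal calcium responses to DHPG at roughly 1 to 10 µM in cells like these, depending on expression, and I need to remember that essentially only the S half of the racemate is active.

Taking a cautious value of 10 µM for the racemate and a simple hyperbolic curve, I get 75 percent of maximum at 30 µM, 91 percent at 100 µM and 97 percent at 300 µM. The familiar 100 µM would probably be adequate, but if one variant were three times less sensitive, it would reach only 77 percent. At 300 µM it would reach 91 percent, leaving a much smaller false difference.

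I then ask what going higher might cost. Desensitisation would matter with cumulative additions, but each well receives just one and the readout is the peak. Prior desensitisation by ambient glutamate is addressed by the transaminase treatment and wash. DHPG oxidises in solution, but it is being made fresh. I do not expect much receptor-independent calcium signal at a few hundred micromolar, and the uninduced and MPEP wells would reveal it. MPEP acts allosterically, so extra agonist should not simply outcompete it. The HEPES should also comfortably buffer this amount of compound.

The calcium response could reach its own ceiling before the receptors are fully occupied, so equal peaks would not prove equal coupling efficiency. That does not argue for less agonist, though, since the stated question concerns the largest response evoked at matched surface expression.

I would use 300 µM (RS)-DHPG as the final concentration in the well, and I am fairly sure it will be effectively maximal for both variants. Since my potency range is an expectation, I would confirm once in each line, before the main study, that 1 mM gives no appreciably larger peak.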